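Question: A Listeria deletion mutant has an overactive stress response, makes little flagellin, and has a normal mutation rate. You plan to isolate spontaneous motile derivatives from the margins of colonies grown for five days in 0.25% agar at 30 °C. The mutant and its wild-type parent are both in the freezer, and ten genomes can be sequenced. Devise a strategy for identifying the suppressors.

Model answer: A flood of random passenger mutations is unlikely, since a strain with a normal mutation rate collects few in five days. The harder problem is that the trait being selected is broader than the trait being studied. Whenever an assay favours high performance from any source, repeated mutation of a gene shows that it was favoured without showing why.

Here we are studying relief from the stress response, but selecting distance travelled. One clone can gain both a suppressor and a general aid to spreading. If many genes can supply the former and few the latter, choosing the commonest target would credit the wrong gene and miss the stress pathway.

Indeed, limited evidence indicates that motile wild-type Listeria acquires mutations after only days in soft agar, so a gene hit in every derivative may be an assay adaptation. The design must be able to reveal this.

Start five mutant and three wild-type plates from independent colonies, matching medium, temperature, light and time. Purify one clone from each margin, including the unremarkable wild-type ones, and sequence all eight plus both unselected parents. List the new variants in each clone, large deletions included. Any gene appearing in both backgrounds, whatever the substitution, is probably adapting cells to the plate.

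Sort the other mutant-derived changes by operon and pathway, giving priority to damage in activators of the stress response. Finally, check for restored flagellin, and rebuild candidate and shared alleles singly and together in the original mutant, scoring spread before new suppressors can emerge.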